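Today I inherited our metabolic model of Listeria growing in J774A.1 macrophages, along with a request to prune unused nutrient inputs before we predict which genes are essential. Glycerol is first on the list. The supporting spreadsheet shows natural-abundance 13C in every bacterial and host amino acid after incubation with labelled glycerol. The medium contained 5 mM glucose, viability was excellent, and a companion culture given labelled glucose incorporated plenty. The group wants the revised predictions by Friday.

Deleting glycerol now would turn a probable false negative into a model constraint, and could make alternative carbon routes look essential when they are not. The blank host fraction is my clue that the tracer may never have arrived. Half the glucose used here can be enough to erase glycerol labelling from both partners. Good viability does not demonstrate glycerol delivery, and neither does incorporation of labelled glucose.

I will mark the spreadsheet as uninformative, leave the input in provisionally, and request this repeat.

1. We raise the macrophages with glucose as usual, then wash them at infection.
2. From then on, they get only glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine. I would use dialysed serum, although its benefit is untested.
3. We include the wild type, a mutant unable to catabolise glycerol, and a glucose-fed infection with tracer. That last arm checks the glucose effect, for which the evidence is slim.
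4. We stop at roughly six hours to spare the host, and check viability and bacterial counts against the glucose-fed arm.
5. We run host and bacterial protein separately on the GC-MS.
6. After natural-abundance correction, I compute percentage excess as 100 × Σ(i × fᵢ)/n, with fᵢ the fraction carrying i labelled carbons out of n.

If the bacteria are several times more enriched than the host, and the mutant loses over nine-tenths of that signal, the input stays. Triply labelled aspartate will persuade me more than alanine, which can be imported. Another pair of blanks would send me back to troubleshooting delivery.

Even a clear positive cannot set the glycerol flux for glucose-fed cells, because withdrawal may increase glycerol use and unlabelled host glycerol goes unseen. Nor will I prune gluconeogenesis because aromatic amino acids lack label, since the host can supply them. On Friday I will present predictions with and without glycerol and flag those that differ.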